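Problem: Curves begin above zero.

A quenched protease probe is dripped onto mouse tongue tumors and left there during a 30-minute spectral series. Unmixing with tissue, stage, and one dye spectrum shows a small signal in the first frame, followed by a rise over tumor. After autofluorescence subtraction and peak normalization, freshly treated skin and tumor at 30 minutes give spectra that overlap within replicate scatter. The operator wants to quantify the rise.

Keep the single dye spectrum. Some starting signal is expected because quenching is incomplete. Intact probe needs its own component when its emission differs in shape from that of activated probe, but your skin and tumor spectra match. A second component would only divide the same light unpredictably between two weights.

Subtract the first-frame baseline from each region, divide by treated area, and plot the change. Confirm with an inhibitor that the rise depends on the enzyme. Keep the liquid from pooling or draining, because subtraction corrects only a constant offset.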